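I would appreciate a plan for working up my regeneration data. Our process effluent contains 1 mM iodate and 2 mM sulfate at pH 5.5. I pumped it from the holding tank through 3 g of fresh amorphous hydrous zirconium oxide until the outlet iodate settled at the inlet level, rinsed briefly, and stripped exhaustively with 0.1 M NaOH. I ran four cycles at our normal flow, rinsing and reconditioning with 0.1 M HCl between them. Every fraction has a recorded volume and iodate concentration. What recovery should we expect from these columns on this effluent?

You can take the forecast directly from the runs you have. Recovery figures become unreliable when the loading solution differs from the service water. In particular, concentrated iodate without competitors leaves an alkali-resistant residue that mostly vanishes with weaker, sulfate-bearing feed. You loaded from your own holding tank, so the iodate level, sulfate and pH were already right.

For each cycle, find the amount bound from Σ(C₀ − C)ΔV, with C₀ the inlet concentration, C the concentration in a fraction and ΔV its volume. If any fractions exceed the inlet concentration, let them count as negative, because they represent displaced iodate. Sum concentration times volume over the NaOH fractions, and divide that total by the amount bound.

List cycle one by itself, since new oxide can return less on its first use. If cycles two to four agree, give their mean and range as your working recovery. A value close to complete would be ordinary for this effluent. You can report it for these columns without a correction or any further loading runs.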